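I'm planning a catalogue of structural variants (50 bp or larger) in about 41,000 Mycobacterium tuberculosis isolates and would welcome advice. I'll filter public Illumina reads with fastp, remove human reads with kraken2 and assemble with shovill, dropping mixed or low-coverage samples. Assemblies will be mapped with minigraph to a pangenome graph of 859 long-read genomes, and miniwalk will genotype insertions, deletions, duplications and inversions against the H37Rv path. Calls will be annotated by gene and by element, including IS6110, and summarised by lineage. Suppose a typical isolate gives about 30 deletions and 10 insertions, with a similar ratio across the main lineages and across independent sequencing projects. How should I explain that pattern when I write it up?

Miniwalk infers variants from the paths that contigs take through the graph, so a call needs a contig that crosses the site. Illumina fragments are a few hundred bases long, and assemblies usually break at longer repeats. IS6110 is about 1.36 kb and often present in ten to twenty nearly identical copies. Where an isolate has a copy that H37Rv lacks, its contigs generally end at the element, and the insertion is missed even if the graph contains it. Where it lacks one of H37Rv's 16 copies, a contig runs straight across the empty site and gives a clean deletion. Tandem duplications also tend to collapse, and insertions absent from the graph have no path to follow.

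Could that account for a threefold excess? Your gap is about 20 events per isolate, and an IS6110-rich strain could lose roughly 10 to 20 insertion calls from that element alone. The bias runs in the observed direction and is large enough to explain much of it. Agreement across projects and lineages does not rule it out, since all share short reads and the same reference. Also, a deletion relative to H37Rv may really be an insertion in H37Rv's ancestry.

I would therefore not present the ratio as evidence that the organism favours DNA loss. Take isolates with both read types, ideally ones left out of the graph, run their Illumina data through your pipeline, and measure recall and precision by variant type, size and element. Add a junction-based IS6110 caller such as ISMapper, use read depth for duplications, and assign gains and losses on a rooted phylogeny.

Until then, write that you detected about three deletions per insertion relative to H37Rv, with a method expected to undercount insertions. A real deletion excess may remain, but its size has to come from that benchmark.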